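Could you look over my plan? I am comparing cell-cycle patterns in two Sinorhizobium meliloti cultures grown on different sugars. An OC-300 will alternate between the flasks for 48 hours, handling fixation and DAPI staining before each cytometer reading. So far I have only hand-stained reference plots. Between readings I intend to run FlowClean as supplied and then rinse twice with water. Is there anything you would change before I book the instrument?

Yes, dilute the FlowClean a hundredfold. Undiluted, it clears cells hardly better than water, and it can reshape the fingerprints you want to compare. Even 10% can do so. The likely reason, though unproven, is that some protease and detergent survive rinsing and attack the next sample during incubation.

1. Add 5 mL of FlowClean to 495 mL of ultrapure water.
2. Following every reading, flush it through the ports, syringe, chambers and tubing as far as the cytometer, then rinse twice with ultrapure water.
3. Before the real run, process about ten culture and water pairs. Divide each blank's cell concentration by that of the culture before it and multiply by 100 to get percent carryover.
4. Prepare the same material manually, with water-only washing, and with the dilute wash. Its DAPI versus forward-scatter plots should agree within replicate variation. This matters because 1% is only a starting point for a new species.

Plan on about 1–4% carryover regardless. A faint population in one flask that matches a strong one in the other may simply have come from the previous reading.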